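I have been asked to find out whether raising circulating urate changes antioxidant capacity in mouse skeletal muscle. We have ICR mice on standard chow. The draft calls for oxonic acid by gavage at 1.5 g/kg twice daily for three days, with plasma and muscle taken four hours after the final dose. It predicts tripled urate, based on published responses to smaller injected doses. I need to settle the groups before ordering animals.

My first concern is whether there will be any extra urate to study. Injected responses do not scale reliably to gavage, and this schedule can leave plasma near saline values, apparently because some uricase stays active. I will plan on a ratio near one.

Adding 1.5 g/kg inosine to each dose supplies a precursor, although I should expect only about 120 µM. A week of potassium oxonate alone, at 250 mg/kg orally each day, can work in male Kunming mice, but the accompanying kidney injury could muddy my endpoint. The evidence is thin and laboratories disagree, so I must check our own animals.

I will pilot saline, inhibitor, inosine and the combination, sampling at one, two, four and eight hours to catch any early peak. Comparing the combination with inhibitor alone will address urate's contribution, while the inosine group will check the precursor's own effects. I also need to measure urate in the muscle itself, because plasma can rise while tissue stays unchanged.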